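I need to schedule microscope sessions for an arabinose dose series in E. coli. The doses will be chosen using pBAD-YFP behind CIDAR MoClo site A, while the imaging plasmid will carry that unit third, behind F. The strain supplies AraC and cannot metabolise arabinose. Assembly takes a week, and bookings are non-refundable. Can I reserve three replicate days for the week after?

Inducer being eaten during the experiment would be the usual concern, but this strain can't consume it.

My timetable assumes that a promoter's calibration survives a change in the bases next to it. With compact parts it may not, probably because the transcription machinery sits partly on the flanking DNA.

Here the flank becomes F, which happens to be pBAD's worst site, in a range spanning about 12-fold. My low doses could disappear into background, and I'd pay for three days of images suggesting that the cells barely respond.

Four scar bases can make an order-of-magnitude difference, so I won't book until I've compared A and F reporters, both induced and uninduced. If F is too dim, my first choice is to put this unit back behind A.

Failing that, I must allow time for a screen, since designing a neutral-looking spacer isn't reliable. I'll insert 36 random bases between F and pBAD and run about two 96-well plates through the cytometer, with AraC present, seeking clones that match the A construct with and without arabinose. I'll reserve the microscope once a retested, sequenced clone meets both targets in the imaging plasmid.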